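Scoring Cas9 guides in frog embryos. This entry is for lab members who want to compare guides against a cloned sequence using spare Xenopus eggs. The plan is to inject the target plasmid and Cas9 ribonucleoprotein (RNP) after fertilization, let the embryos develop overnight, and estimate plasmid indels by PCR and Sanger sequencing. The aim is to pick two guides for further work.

The usual prep is to lyse embryos whole, but in zebrafish that underreports plasmid editing, according to hands-on experience rather than a documented comparison. Frogs are untested, so treat their whole-lysate readings as unvalidated.

1. Inject plasmid and a known active guide, so that a low reading cannot be blamed on guide choice. Borrow the zebrafish starting doses of 10 pg of plasmid and 3 fmol of RNP.
2. Split the batch and lyse half whole, so that only the prep differs.
3. Homogenize the rest in ice-cold buffer and spin at 10,000×g to collect the nuclei, where indels mainly form.
4. Resuspend in 200 μl of buffer, underlay with 200 μl of 1 M sucrose in PBS, and spin at 5,000×g. Repeat once. Run all spins for 8 minutes at 4°C. This should remove unedited plasmid outside nuclei, the likely source of the background.
5. Digest both preps with proteinase K, heat-inactivate, amplify with backbone primers and compare by TIDE.

If frogs behave like zebrafish, the nuclei will show more editing. Rank your candidates from nuclei unless both halves show clear, similar editing.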